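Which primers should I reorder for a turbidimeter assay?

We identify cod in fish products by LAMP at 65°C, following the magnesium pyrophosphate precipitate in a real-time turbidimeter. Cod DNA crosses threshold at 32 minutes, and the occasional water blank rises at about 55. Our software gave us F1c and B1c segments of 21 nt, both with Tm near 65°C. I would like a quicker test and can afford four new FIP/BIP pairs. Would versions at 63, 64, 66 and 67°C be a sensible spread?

F1c and B1c form stems by folding back onto their own strand, so a Tm calculated for two separate strands probably understates their stability. Much shorter stems often run faster or cleaner, whatever detects the product, and your spread would miss them.

Keep F2, B2, the outer primers and the loop primers. Remove bases from the 5′ ends of both stems to make these pairs, calculating nearest-neighbor Tm for each stem alone.

| Pair | Approximate length | Approximate Tm |
|---|---|---|
| 1 | 17 nt | 57°C |
| 2 | 15-16 nt | 52°C |
| 3 | 14 nt | 47°C |
| 4 | 12 nt | 40°C |

Check the complete oligos strictly for dimers, then run replicate positives and blanks for 90 minutes. Rank each pair by its worst blank and take the fastest of the cleanest. Test all four, because performance does not change steadily with length. If none is clean, change target site.

These ranges rest on limited evidence, so confirm your choice on the turbidimeter with about 20 negatives and a dilution series in fish extract.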